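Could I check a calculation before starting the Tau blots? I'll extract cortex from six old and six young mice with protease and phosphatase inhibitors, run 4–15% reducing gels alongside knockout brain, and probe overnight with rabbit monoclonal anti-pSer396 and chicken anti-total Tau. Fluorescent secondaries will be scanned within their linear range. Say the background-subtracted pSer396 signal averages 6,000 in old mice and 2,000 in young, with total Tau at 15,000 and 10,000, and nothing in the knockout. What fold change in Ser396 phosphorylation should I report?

The phospho channel reports the amount of antibody-accessible pSer396, which depends on both Tau abundance and the fraction modified. Dividing by total Tau gives 6,000/15,000 = 0.40 in old mice and 2,000/10,000 = 0.20 in young mice. Differences in antibody affinity and dye brightness cancel when these ratios are compared, although they prevent either value from being read as an absolute occupancy.

The phospho antibody might also bind unmodified Tau, which the knockout cannot exclude because it lacks both forms. However, if binding ignored phosphate altogether, the signal would follow total Tau and the two ratios would be equal. They are not. Partial cross-reactivity would pull the result towards one, and it would need to supply a substantial share of the signal to matter. That is unlikely for a phospho-specific monoclonal at a site well phosphorylated in normal brain.

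Other material near 50 kDa, particularly endogenous mouse immunoglobulin heavy chain, could also contribute signal. The rabbit and chicken primaries avoid the need for an anti-mouse secondary, and the blank knockout lane argues against appreciable binding to anything other than Tau.

The figure to report is a twofold increase in Ser396 phosphorylation relative to total Tau in old cortex, with the final estimate calculated from each animal's own ratio. The threefold rise in raw pSer396 signal combines that change with a 1.5-fold rise in total Tau signal, assuming equal loading.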